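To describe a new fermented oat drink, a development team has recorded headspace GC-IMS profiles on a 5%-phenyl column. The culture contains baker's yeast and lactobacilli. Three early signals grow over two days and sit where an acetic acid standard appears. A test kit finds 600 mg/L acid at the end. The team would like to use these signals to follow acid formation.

Signal growth reflects whatever accumulates and reaches the detector. This culture can make acetic acid, ethyl acetate and diacetyl together, so all three may rise with time. The acid largely stays dissolved and can escape detection in dairy at roughly 700 mg/L. The other two evaporate readily and can jointly imitate three of its peaks. Growth at the right coordinates therefore proves little.

That overlap varies among laboratories, and the evidence comes from dairy, so check it in oats. Map separate standards of all three compounds and ethanol. Then change only the acid: spike a finished sample, restore its pH and remeasure. A low-yeast oat ferment with at least as much acid also serves.

Peaks that respond support an acid contribution. If none respond, follow acid with the kit and provisionally give aroma labels only where your standards match, noting any overlap. If diacetyl shares an acid position, try a polar column or, hardware permitting, a drift tube near 120 °C. Reconfirm separation, including the ester's, with ethanol present.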